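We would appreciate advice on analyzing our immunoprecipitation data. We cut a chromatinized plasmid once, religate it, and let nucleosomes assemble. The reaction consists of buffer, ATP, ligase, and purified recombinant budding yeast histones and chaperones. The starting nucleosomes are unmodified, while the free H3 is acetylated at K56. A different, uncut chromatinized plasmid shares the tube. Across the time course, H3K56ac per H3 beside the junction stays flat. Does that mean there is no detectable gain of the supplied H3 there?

Yes, provided that the routine assay controls pass. A flat ratio can mislead in living budding yeast, where sirtuins appear to deacetylate K56 soon after new histones reach a repaired break. In that setting, it takes an inhibitor such as nicotinamide to uncover even a temporary rise. Your reaction is built from purified components and includes neither a sirtuin nor the NAD+ that sirtuins require. Any acetylated H3 that is loaded will keep its mark, so nicotinamide would add nothing and the standard analysis applies.

1. Confirm cutting and religation by measuring intact junctions at each time. If few molecules were rejoined, the experiment says little about repaired DNA.
2. Check that the H3K56ac and total H3 pulldowns came from the same sample, and that the qPCR values fall within the range of your standard curves.
3. Test the antibody on chromatin assembled with known proportions of acetylated and unmodified H3. This establishes specificity and shows the smallest gain you could detect.
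4. Work out R = (H3K56ac IP/input)/(H3 IP/input) beside the junction and on the uncut plasmid. Compare every time point with the value before cutting.
5. Display the two plasmids separately, with the variation among independent reactions. The uncut plasmid tells you how much incorporation occurs regardless of a break.
6. Examine H3 IP/input alone, which shows whether histone occupancy near the junction changed.

If ligation was efficient and the standards respond properly, report that the supplied H3 did not accumulate near the junction above your detection limit. Total H3 then guides the next move. If it never increases, look at chaperone activity and at whether the template has room for more nucleosomes. If it recovers while R stays unchanged, the original unmodified histones have probably reoccupied the region. Either way, you can interpret the samples you already have.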